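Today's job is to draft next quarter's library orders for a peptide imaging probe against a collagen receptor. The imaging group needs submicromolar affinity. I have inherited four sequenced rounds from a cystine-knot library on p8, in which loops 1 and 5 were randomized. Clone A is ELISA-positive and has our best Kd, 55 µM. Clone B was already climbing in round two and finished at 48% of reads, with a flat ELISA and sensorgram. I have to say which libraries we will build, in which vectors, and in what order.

I should budget for both A and B, and build B's first maturation libraries on p8 in the loops we never varied. Ordering only around A would treat two negative assays as proof that B cannot bind. With our best hit at 55 µM, B could lie just beyond detection and still be captured through avidity. A's head start also says little about where it will finish. I'll list B as "strongly enriched, binding unconfirmed, provisional parent."

First I'll titrate B phage to seek a usable signal, then add peptide A. Inhibition would suggest overlapping sites, while no inhibition would leave another site possible.

The first order is a scan of B, with one NNK codon at a time at every non-cysteine position in every loop. I'll pool the variants, pan about twice, and sequence. With F0 and F1 as each residue's frequency at a position before and after panning, gains score (F1−F0)/(1−F0) and losses score (F1−F0)/F0. Conserved positions may serve binding or folding, and preferences outside loops 1 and 5 point to possible extra contacts. If a parallel pan without target gives the same recovery and preferences, I'll drop B. That check matters because it could still be a fast grower, and the evidence is too thin to give odds of success.

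The second order is the main investment. Each untouched loop gets its own fully randomized library, with loops 1 and 5 fixed. These stay on p8, since monovalent display could lose such weak binders.

The third order waits until I have moved about ten improved clones to p3. Those above twice background in ELISA become templates, with promising secondary loops fully randomized and loops 1 and 5 doped at 70:10:10:10, mutating each residue about half the time. If none passes, I'll continue on p8 or change parents.

I'll also reserve money for SPR on several folded synthetic descendants, because ELISA cannot tell me which meets the imaging group's requirement.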